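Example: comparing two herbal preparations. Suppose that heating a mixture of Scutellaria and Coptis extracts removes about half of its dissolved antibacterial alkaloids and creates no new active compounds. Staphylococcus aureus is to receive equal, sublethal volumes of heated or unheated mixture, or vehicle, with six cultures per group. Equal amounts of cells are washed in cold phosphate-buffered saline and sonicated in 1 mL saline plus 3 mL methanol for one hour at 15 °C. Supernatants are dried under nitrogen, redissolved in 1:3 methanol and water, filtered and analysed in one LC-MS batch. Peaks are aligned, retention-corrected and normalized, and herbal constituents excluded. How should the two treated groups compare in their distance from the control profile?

The cells are washed before their metabolism is quenched, and then spend an hour in the sonicator at 15 °C. ATP and glycolytic intermediates turn over in seconds, so their measured levels will not be quite those of the growing culture. Could that handling erase or reverse the difference between treatments?

To do so, it would have to remove most of the treatment response or act very differently on the two groups. Cold washing slows metabolism, and the extraction is in about 75% methanol, which stops most enzyme activity. Some labile compounds will be lost, but the distance between profiles draws on many features, including more stable pools that have shifted throughout the exposure. All eighteen cultures also contribute equal amounts of cells, receive the same handling and run in one batch. The procedure limits what can be said about energy charge, but it is unlikely to change the order of the groups.

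That order follows from the dose. Equal volumes deliver about half as much dissolved berberine and related alkaloids from the heated mixture, with no new active compound to make up the loss. At sublethal exposure, a smaller dose should disturb metabolism less. Because herbal constituents have been excluded from the peak list, the separation will reflect the bacterial response.

The heated group should therefore lie closer to the control, and the unheated group farther away. Many of the same metabolites should move in the same direction in both, with smaller changes after heating, so a principal component plot will probably place the heated cultures between the other two groups. Their distance need not be exactly half, since dose responses are seldom linear and other constituents, such as the Scutellaria flavonoids, may also contribute.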